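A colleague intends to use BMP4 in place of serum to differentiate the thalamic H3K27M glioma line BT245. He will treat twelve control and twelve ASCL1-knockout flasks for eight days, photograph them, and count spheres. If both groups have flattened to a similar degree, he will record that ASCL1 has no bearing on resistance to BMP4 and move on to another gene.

My main concern is the eight-day endpoint. In serum, control and knockout gliomaspheres can both flatten early, yet BT245 controls regrow spheres and separate from ASCL1 knockouts by about three weeks. Matching photographs on day eight would not justify dropping the gene.

Will controls also recover under BMP4? My best guess is that some will, given their behavior in serum, though a different cue could shift the timing or prevent regrowth altogether. A few flasks can answer this before he commits twenty-four.

He should maintain BMP4 through any die-off, return floating cells when feeding, and photograph weekly. Untreated cultures in stem medium will show whether the knockout simply grows poorly. He should count spheres in ten random fields per flask at week three and again at four to five weeks. For RNA or protein, he should collect spheres and attached cells separately and measure ASCL1 in each, since attached controls may lose it.

I recommend running this pilot first, scaling up if controls regrow, and switching assays if they remain without spheres at about ten weeks.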